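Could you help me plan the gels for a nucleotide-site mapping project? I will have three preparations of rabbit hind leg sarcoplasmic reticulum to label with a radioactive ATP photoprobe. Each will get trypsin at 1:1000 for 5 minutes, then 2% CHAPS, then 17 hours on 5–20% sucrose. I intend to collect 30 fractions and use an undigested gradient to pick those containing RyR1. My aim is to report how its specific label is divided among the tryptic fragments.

Nicked RyR1 sediments in the same fractions as intact RyR1 even while most of one heavily labeled fragment remains far above it. With your protocol, that is the membrane-spanning, 70-kDa C-terminal piece, roughly an eighth of the subunit. Selecting tubes from the undigested profile would therefore undercount the C-terminal region.

Begin by splitting each preparation for labeling with and without excess ATP. Retain undigested material from both halves. After digestion and solubilization, put aside a measured portion as input, and record the volume that goes on each gradient. Save all 30 fractions and the pellet.

Your first gel is the most important one. Load matching percentages of the input, the peak, a pool of aliquots from every other fraction, and the pellet, with the competed samples alongside. Look for competable bands that are weaker in the peak than in the input. A digest of purified channel is no substitute for this reference, since labeling in detergent, digestion conditions and detection could each alter its bands.

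Next, run the fractions individually to find the depleted material, and sequence its N terminus. You need that identification because the calcium pump also takes ATP-competable label and travels alongside the released fragment.

Then quantify each RyR1 fragment in the fractions that contain it. Subtracting its label-to-stain ratio with ATP from the ratio without ATP gives specific labeling per unit protein.

For the distribution you want, I would start by trying a sum. Keep exposures linear, divide each band's competable signal by the proportion of its fraction loaded, and total these values for each fragment, pellet included. Check the grand total against the label in undigested RyR1, and express each fragment as a percentage of that grand total.

For all three preparations, report percentages from the entire gradient and state where each fragment was recovered.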